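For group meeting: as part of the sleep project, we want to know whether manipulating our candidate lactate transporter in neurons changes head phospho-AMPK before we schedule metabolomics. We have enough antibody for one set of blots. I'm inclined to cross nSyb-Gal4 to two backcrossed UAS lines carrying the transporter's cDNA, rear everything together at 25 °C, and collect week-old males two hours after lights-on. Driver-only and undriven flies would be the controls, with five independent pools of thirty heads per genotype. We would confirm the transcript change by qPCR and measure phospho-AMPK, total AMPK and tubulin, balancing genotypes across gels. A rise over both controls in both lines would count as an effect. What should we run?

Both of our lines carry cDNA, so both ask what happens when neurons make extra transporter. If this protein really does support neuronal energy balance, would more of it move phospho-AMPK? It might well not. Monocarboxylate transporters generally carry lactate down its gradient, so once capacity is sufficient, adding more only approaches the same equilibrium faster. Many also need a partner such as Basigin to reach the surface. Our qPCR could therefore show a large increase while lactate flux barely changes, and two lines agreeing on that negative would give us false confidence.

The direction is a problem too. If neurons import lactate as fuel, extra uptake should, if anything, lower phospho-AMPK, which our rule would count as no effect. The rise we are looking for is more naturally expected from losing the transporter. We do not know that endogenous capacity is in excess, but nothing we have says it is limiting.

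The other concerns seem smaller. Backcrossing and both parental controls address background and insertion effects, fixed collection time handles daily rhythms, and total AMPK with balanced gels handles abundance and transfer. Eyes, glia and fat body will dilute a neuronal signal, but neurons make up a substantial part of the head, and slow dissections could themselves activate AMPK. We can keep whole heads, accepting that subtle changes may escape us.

Do these doubts make the comparison misleading, or do they only limit what we can conclude from it? Our question is whether manipulating the transporter changes phospho-AMPK, and adding more is a legitimate manipulation. Because both lines carry cDNA, the driven flies differ from their controls by making extra transporter, with driver-only flies covering Gal4 and undriven flies covering the insertions. A change in both lines would therefore be interpretable. Knockdown would ask a different question and bring in hairpins that need their own controls, which would compete for our one set of blots.

We should run the planned crosses, with five pools per genotype, qPCR and balanced gels. The remaining worries can be handled in how we read the result. We will agree beforehand that a shift in phospho-AMPK over total AMPK in either direction counts, provided both lines differ from both controls. A flat blot will mean only that overexpression had no detectable effect in whole heads, and will not by itself cancel metabolomics.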